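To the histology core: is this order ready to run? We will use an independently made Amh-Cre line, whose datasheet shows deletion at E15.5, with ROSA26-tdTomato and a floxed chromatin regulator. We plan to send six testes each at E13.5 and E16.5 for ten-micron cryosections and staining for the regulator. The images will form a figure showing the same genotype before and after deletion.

The sectioning is fine, but please hold the order. One panel is defined as "before" only because it precedes a documented positive. Seeing a change at one age sets no limit on how much earlier it began, especially when the molecules being followed linger after their gene is removed.

Your E13.5 testes may thus be recombined. If they still stain for the regulator, you would wrongly present them as genetically intact, and if they don't, you might blame our staining.

The AMH-Cre line inserted in Plekha5 shows the risk. Although quoted at E14–15, it can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with protein loss following in about a day. Labs disagree on its timing, and yours is a different insertion that needs its own check.

Please send E12.5 first, with some Cre-positive reporter embryos carrying wild-type target alleles. We will score tdTomato and the regulator separately. If labeling is present, send E11.5 embryos sexed by PCR, which may or may not be negative. We will label a panel "before" once its stage proves unrecombined.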